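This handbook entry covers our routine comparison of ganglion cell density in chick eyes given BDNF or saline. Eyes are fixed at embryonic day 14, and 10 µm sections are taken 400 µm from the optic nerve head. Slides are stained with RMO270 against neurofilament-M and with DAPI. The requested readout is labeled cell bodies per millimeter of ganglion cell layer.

Neurofilament-M identifies different cells as the retina matures. Around days 3–6, it and RA4 label precursors of every neuronal class, and neither shape nor position separates them. Work at those ages requires counting Islet1-positive or Hu C/D-positive cells without Prox1, also excluding choline acetyltransferase-positive cells at day 6 or after accelerated development. These samples are central retina at day 14, well after that broad expression subsides around day 8, so the ordinary count is appropriate.

1. Match stages and sampling positions, because density varies with both.
2. Code the slides, so that knowing the treatment cannot sway scoring.
3. Outline the ganglion cell layer using DAPI. Horizontal and bullwhip cells also retain neurofilament-M, but they sit outside this layer.
4. Count labeled cell bodies containing a nucleus, because passing axons stain too.
5. Divide by layer length and average within each embryo, since sections from one animal are not independent.
6. Compare the groups as planned, reporting neurofilament-positive ganglion cells per millimeter so that readers know what was scored.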